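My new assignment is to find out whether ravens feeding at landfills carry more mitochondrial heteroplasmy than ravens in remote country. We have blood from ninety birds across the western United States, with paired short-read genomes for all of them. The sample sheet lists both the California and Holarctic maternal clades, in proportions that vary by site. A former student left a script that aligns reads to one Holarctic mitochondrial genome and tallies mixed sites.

If I run that script unchanged, sites rich in California-clade birds could appear to have damaged mitochondria simply because those birds are far from the reference. Deep coverage and stringent mapping do not remove this inflation, and neither does requiring 15% minor allele support. Each raven has to be scored against its own clade.

I'll keep every bird for now and verify the clade labels on a coding-region tree. Then I'll find an intact mitogenome close to the root of each clade, without suspicious mutations, and run all ninety against each one with the settings held fixed. I don't know how large the effect is in birds, since it has had little testing. Rank tests of mixed and missing coding counts between references, within each clade, will let me check it here.

Only the clade-matched counts go into the landfill comparison or any outlier screen, and I'll present screened and unscreened results. Bird red cells are nucleated, so I will stay wary of nuclear copies among the remaining calls.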